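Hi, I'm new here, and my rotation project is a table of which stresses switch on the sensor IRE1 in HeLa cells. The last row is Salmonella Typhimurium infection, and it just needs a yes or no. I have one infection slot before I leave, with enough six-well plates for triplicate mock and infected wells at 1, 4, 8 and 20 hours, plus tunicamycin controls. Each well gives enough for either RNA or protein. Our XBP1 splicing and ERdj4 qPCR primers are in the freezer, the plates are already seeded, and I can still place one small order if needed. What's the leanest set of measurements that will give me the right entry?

The freezer primers make an RNA-only experiment tempting, so we should ask whether it could support either entry. XBP1 splicing is a direct product of IRE1's nuclease, and a clear increase over mock would justify a yes. ERdj4 lies downstream of spliced XBP1 and has other inputs, so it adds little independent evidence.

A flat result is harder for us to interpret. IRE1 autophosphorylates and can signal through partners such as TRAF2, and that need not track XBP1 splicing. Salmonella delivers effectors that alter host signaling, so there is a risk that the sensor is engaged while its splicing output stays low, though results on this differ between labs. Both primer sets would then mislead us together. Tunicamycin would not reveal this, because it only shows that the pathway works in uninfected cells. With one infection slot, we could not go back for protein.

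We therefore want to look at IRE1 itself. Phospho-specific antibodies can be unreliable at endogenous levels, whereas a Phos-tag gel probed for total IRE1 shows the shifted fraction, with tunicamycin as the reference. Giving it one well from each triplicate costs some precision, but leaves duplicate RNA, and neighboring time points can corroborate a shift.

Timing worries us less, since 1 to 20 hours spans entry and intracellular replication. Medium changes and gentamicin are covered by identically handled mocks. Uninfected bystanders will dilute the signal, but HeLa cells are readily invaded, so that does not justify another assay.

Let's order a total IRE1 antibody and Phos-tag gels together. For every condition, including tunicamycin, we use two wells for XBP1 splicing and one for IRE1 phosphorylation, skipping ERdj4. We enter yes if either clearly exceeds mock, noting which, and no only if both stay flat while tunicamycin works in both. Activation without splicing is only a possibility, but credible enough that we shouldn't trust an RNA-only no.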